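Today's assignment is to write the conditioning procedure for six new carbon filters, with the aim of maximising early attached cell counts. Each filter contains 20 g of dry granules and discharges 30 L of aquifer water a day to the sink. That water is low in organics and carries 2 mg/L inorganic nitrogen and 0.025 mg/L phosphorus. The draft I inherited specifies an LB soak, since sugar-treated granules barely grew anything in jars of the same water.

Those jars probably ran out of minerals, but my filters are constantly resupplied. Multiplying concentration by daily flow and eight days, then dividing by 20 g, gives 24 mg nitrogen and 0.30 mg phosphorus per gram. That covers the approximate 1.2 mg and 0.26 mg required by 10 mg of substrate carbon. I am changing the draft to 24 mg sucrose per gram, which remains on the granules and may outgrow LB severalfold. Biomass should crest around day eight and then fall. That timing is loosely established, so I will also sample neighbouring days.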